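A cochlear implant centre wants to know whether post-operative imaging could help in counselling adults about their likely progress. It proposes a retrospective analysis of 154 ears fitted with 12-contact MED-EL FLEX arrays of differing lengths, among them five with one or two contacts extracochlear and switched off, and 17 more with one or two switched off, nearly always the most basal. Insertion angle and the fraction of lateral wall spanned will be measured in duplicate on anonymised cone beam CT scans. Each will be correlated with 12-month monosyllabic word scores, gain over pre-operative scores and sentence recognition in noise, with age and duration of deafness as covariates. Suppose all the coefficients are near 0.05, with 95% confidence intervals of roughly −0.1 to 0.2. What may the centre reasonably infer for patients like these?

Let's start with the 22 ears that have contacts switched off, since losing channels could affect scores independently of coverage. Only five, about 3% of the sample, clearly combine shallower insertion with fewer channels. All 22 keep ten or eleven contacts, a range in which losing one or two usually costs little speech understanding. Any penalty in those five would also tend to make deeper insertion look better, so it would hardly hide a benefit. We can rerun the analysis without them, but should expect little movement.

Next we ask whether coverage varies enough to reveal a relationship. Different array lengths and cochlear sizes should spread insertion angles over a couple of hundred degrees, against a reading error of roughly ten or twenty. That error is far too small to flatten a useful correlation to 0.05.

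Now we square the upper confidence limit of 0.2 and get about 4% of the remaining outcome variance, with a best estimate of 0.25%.

We can reasonably infer that, for similar adults with these arrays and this range of insertions, neither angle nor coverage has a linear association with 12-month speech outcomes strong enough to help individual counselling. That leaves room for a small effect, and it does not test very shallow insertions or what changing a given patient's array would do. Imaging remains useful for checking placement and guiding programming.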